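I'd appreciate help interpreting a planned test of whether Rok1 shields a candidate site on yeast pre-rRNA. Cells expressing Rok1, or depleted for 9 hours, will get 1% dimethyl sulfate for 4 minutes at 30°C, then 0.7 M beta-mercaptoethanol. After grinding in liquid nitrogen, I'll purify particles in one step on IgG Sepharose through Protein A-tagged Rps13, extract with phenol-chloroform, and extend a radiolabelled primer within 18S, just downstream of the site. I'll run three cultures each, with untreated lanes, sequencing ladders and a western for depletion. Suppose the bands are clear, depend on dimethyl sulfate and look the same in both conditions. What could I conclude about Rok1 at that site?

Start with which RNA molecules produce your bands. Rps13 joins early precursors, but it stays in mature 40S subunits, so your purification will also collect the cell's working ribosomes. A primer within 18S anneals to both mature and precursor RNA, and a methylation stop at your site gives the same length of product from either.

Mature subunits outnumber the early precursors that Rok1 visits by roughly a hundred to one or more. Even complete protection in every such precursor would therefore change the band by around a percent, assuming similar reactivity when exposed. Nine hours of depletion won't rescue this: new 18S production falls, but existing ribosomes are stable and should still dominate. Clear, dimethyl sulfate-dependent bands show that the chemistry worked, and the western shows that Rok1 fell, but neither shows that you probed precursors.

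You could conclude essentially nothing about Rok1 shielding. Matching lanes would mainly show that the site is equally reactive in mature 18S in both conditions, which is expected whether or not Rok1 covers it during assembly.

I'd keep the in vivo treatment but purify through an early assembly factor, such as tagged Pwp2, and check by northern blot that mature 18S is largely gone and that comparable precursors are recovered in both conditions. If the site is close enough to the 3' end of 18S, an ITS1 primer would also exclude mature RNA, preferably placed beyond A2 to exclude 20S. Any difference could still reflect altered folding or stalled assembly, so direct contact would need cross-linking evidence.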